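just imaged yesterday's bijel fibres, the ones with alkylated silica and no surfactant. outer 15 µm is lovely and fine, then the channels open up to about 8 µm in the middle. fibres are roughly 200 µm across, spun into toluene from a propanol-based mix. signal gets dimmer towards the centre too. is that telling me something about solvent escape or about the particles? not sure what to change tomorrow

Probably both. The surface loses propanol quickly and jams early, while the core has longer to coarsen, especially if the silica was left acidic and weakly charged. The dimming is probably just scattering with depth.

Tomorrow, I'd try these in order:

- Check the particles' last aqueous pH, which can stay near 3 after acid-catalysed grafting and washing. If it's low, bring a portion to pH 7 to 8 in water with 0.1 M NaOH, return it to propanol and compare fibres, as the best pH varies with grafting.
- Spin fibres of about 100 µm using a narrower nozzle or faster toluene flow. Halving the diameter cuts diffusion time roughly fourfold, so a finer core points to solvent escape.
- Use plenty of fresh, water-saturated toluene, and trim the precursor's propanol while keeping it clear, so there's less to remove.
- If the core stays coarse, raise the particle loading by about half so it jams sooner.

Image at the midplane and raise laser power with depth, because weak signal can make fine channels look merged.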